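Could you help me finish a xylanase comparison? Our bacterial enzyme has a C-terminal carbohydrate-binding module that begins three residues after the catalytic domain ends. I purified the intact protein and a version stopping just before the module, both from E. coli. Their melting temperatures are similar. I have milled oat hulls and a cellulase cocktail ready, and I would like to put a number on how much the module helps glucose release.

A hasty verdict would dismiss your comparison as inflated by leftover linker, and would send you back to cloning for nothing. That worry belongs to deletions that leave a long glycosylated tail, which can handicap an enzyme on biomass. Those call for a second truncation without the tail. Findings on that penalty are mixed, so it needs testing in each such enzyme.

Your domains are only three residues apart. Once you have confirmed that boundary on a structural model, you can treat your deletion as the bare domain. Shaving off those residues could merely disturb its last helix.

Go ahead with the pair you have:

1. Choose a hydrolysis temperature well below both melting temperatures.
2. Hold the cellulases and oat hulls constant, and vary each xylanase's molar dose at least a hundredfold, with closely spaced low doses.
3. At one fixed time, interpolate the doses releasing equal glucose.
4. Divide the deletion's dose by the intact enzyme's dose.
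5. Repeat for several glucose targets, estimating uncertainty from replicates.

Report that ratio as the module's benefit under your conditions.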